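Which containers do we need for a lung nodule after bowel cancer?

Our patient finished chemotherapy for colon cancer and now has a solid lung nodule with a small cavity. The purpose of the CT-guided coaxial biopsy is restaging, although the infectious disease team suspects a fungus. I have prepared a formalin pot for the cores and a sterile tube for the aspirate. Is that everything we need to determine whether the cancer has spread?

The customary routing, with tissue to pathology and all fluid to culture, gives you only one chance to see a metastasis. A core can look substantial yet contain only the inflamed tissue beside a deposit, while malignant cells sit unexamined in the culture tube.

Add a second formalin pot. Once two or three cores are out, have the operator fit a 10 mL syringe onto the introducer and apply suction before removing it. No further needle is needed. Keep the volume microbiology requires unfixed, and put the rest in the second pot, labeled for a cell block. That block may also allow immunostains to establish a bowel origin.

Keep taking cores, since they are the more sensitive specimen. The benefit comes from the two failing in different patients, which may cut overlooked cancers by about half. Call the nodule malignant if either shows cancer, and remember that growing a fungus does not exclude it.

Support for this is retrospective, and the gain in metastases may differ. Track both reports against surgery or follow-up to find out.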